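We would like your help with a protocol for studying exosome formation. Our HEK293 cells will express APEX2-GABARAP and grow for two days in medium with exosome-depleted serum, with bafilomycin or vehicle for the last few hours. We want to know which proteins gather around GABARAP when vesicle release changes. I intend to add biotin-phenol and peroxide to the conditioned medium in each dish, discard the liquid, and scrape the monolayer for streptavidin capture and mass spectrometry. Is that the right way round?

Add the reagents directly to the dishes, just as you propose. The material you will analyse is the monolayer, and on-dish treatment labels these cells.

The order becomes a problem when the sample is the vesicles already released into the medium. Those show no detectable biotinylation after treatment on the dish, and have to be collected and pelleted for their own reaction. You are discarding the medium, so none of your measurements depends on labelling them.

1. Grow the transfected cells for 48 h, timing the bafilomycin and vehicle treatments to finish together. Include your usual no-peroxide dishes for each condition.
2. Add biotin-phenol to 500 µM and return the dishes to 37 °C for 30 min, so that it can enter the cells.
3. Add H2O2 to 1 mM, swirl, and leave for 1 min. Keep this time the same for every dish.
4. Aspirate the liquid and immediately wash three times with PBS containing 10 mM sodium ascorbate, 5 mM Trolox and 10 mM sodium azide to stop the reaction.
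5. Scrape the cells and lyse them in RIPA buffer with quenchers and protease inhibitors. Clarify the lysates and measure their protein concentrations.
6. Run the routine streptavidin-HRP blot on a little of each lysate. Expect a broad range of bands in the labelled samples and a few naturally biotinylated proteins in the controls.
7. Incubate equal amounts of protein with streptavidin beads, wash them thoroughly, and digest the captured proteins for mass spectrometry.

Use the no-peroxide samples to define background in the ordinary way. Then compare the bafilomycin and vehicle lysates, and report the differences as changes in GABARAP's neighbourhood within the cells. Your order of operations suits that question, so go ahead with labelling on the dish.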